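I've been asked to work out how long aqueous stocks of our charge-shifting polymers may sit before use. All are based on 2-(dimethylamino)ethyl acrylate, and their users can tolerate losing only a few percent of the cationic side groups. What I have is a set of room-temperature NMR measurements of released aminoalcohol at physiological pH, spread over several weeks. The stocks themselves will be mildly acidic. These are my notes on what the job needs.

Above all, I need the early rate measured at the storage pH. Acid protects these esters far less than a tenfold-per-unit rule implies. Moving from pH 7.4 to 5 buys roughly sixfold at first and twentyfold afterwards, so assuming 250-fold would understate initial loss about fortyfold. Averaging over weeks would also flatter the stocks, because hydrolysis starts quickly and then slows.

So I'll run proton NMR on each real formulation at time zero, repeatedly through the first day, and daily for a week or more. I must watch the pH, since the polymer can overwhelm a weak buffer. From the released fraction x, I'll fit −ln(1 − x) with an early slope k1, a later slope k2 and a breakpoint t1, probably near one day.

An allowed loss L gives B = −ln(1 − L), from which I deduct existing hydrolysis. The hold time is B/k1 when B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2, taking upper confidence bounds for the rates. I expect an answer in days, and will verify it by ageing an independent batch.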